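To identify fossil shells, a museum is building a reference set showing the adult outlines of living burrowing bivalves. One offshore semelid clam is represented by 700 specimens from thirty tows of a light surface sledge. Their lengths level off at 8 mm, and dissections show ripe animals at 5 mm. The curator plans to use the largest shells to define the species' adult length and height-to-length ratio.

A standard built from these shells could exclude larger fossils of the very same species. To see why, let N(L) be the number of animals of length L along the tow paths and q(L) their chance of capture. The expected catch is:

C(L) = N(L) × q(L).

An empty size class can mean that either factor is near zero. Further tows increase N but leave q unchanged, so they scarcely help if big clams live beneath the sledge. Maturity does not force N to zero either, because breeding clams can keep growing. If proportions vary with length, missing sizes also mean missing shapes.

It follows that the curator must change q. Obtain large sediment volumes from deep-cutting dredges, and compare maxima between gears. Tie any larger clams to the series through larval shell characters or DNA, then plot height/length against length and look for a plateau.

If those hauls also end at 8 mm, adopt the standard. Without them, label it "observed to 8 mm, ripe at 5 mm, final size and outline unverified." Deeper burial is only a hypothesis here, and unknown q permits no numerical correction.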